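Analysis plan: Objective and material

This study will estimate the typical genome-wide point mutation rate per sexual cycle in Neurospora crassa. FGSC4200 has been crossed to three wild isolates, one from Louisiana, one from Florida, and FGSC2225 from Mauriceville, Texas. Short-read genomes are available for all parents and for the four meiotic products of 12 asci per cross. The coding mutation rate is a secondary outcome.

Most sexual-cycle mutations arise through repeat-induced point mutation (RIP) in each parental nucleus before fusion. FGSC2225 is a largely RIP-deficient rid mutant that its partner is not expected to rescue, so averaging its cross would roughly halve the proficient rate. Our unit of analysis will therefore be the parental genome.

We will establish each parent's competence from its rid sequence and its own mutations, requiring abundant, strand-clustered C-to-T or G-to-A changes in duplicates. This includes FGSC2225, whose defect rests on limited evidence and may be partial.

Each 2:2 mutation will be counted once and assigned using flanking polymorphisms, with 3:1 events tabulated apart. Counts will be divided by simulated-mutation recovery within duplicates (over 65% identity across at least 100 bp), their 400 bp flanks, and the remaining sequence.

Within each cross, a parent's rate will equal its corrected total divided by 12. Only proficient genomes will enter the typical rate, which we will present with its range. Deficient genomes will be reported separately, and coding mutations will be counted directly.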